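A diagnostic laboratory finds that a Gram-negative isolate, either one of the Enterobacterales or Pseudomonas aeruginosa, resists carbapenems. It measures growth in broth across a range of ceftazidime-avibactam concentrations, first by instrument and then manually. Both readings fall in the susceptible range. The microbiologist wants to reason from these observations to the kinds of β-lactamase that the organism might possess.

An MIC reflects what an enzyme accomplishes in the test medium. Class B enzymes escape avibactam but require zinc, which standard broths supply sparingly. An intact enzyme may therefore fail to protect the cell in either assay. Since this happens with varying frequency in different collections, susceptibility cannot eliminate class B in any species.

It follows that NDM, VIM and IMP must be sought directly, by PCR or lateral flow. A damaged gene also yields a susceptible carrier, so demonstrate activity, using carbapenem inactivation with and without EDTA, before invoking zinc.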